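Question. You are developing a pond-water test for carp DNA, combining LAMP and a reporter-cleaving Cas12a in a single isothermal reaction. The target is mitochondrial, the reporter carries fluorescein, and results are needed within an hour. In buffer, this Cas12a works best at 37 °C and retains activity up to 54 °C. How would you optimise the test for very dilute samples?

Model answer. The design makes an amplifier and a less heat-tolerant detector work at one temperature. A catalytic detector can manage on very little material, so keeping it working may matter more than feeding it generously. Its tolerance in isolation also need not hold in a full mixture.

Tuning for LAMP yield could thus leave the Cas12a silent amid abundant amplicon, and ponds containing carp would be declared empty. For this enzyme that is only a suspicion, which a scan of the complete reaction should settle.

The optimum may sit below both the customary LAMP range of 50–65 °C and the nuclease's stand-alone limit. Take 54 °C as the ceiling and descend in 2 °C steps to an exploratory 42 °C, with about 1,000 copies and a no-template control at each. Score reporter fluorescence above the control. Gels and intercalating dyes favour hotter settings, and a tube with no ladder may hold ample amplicon for detection.

Test whether primers or polymerase suppress cleavage triggered by a fixed dose of heat-inactivated amplicon, and titrate them down if so. Then retest the cooler settings down to a few copies per microlitre. Keep the temperature that consistently detects the least template within the hour while controls stay negative, extending the range if an edge wins. Since cooler reactions may misprime, compare with qPCR on pond extracts and DNA from related fish.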